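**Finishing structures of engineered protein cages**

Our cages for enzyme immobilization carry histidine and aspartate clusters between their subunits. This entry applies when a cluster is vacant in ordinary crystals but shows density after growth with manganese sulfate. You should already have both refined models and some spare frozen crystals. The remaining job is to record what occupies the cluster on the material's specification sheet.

1. Take an X-ray fluorescence spectrum near 12 keV, because crystals can contain metals nobody added.
2. On one crystal, collect anomalous data bracketing the manganese edge, the zinc edge and those of other detected metals. Stray zinc can be the main occupant even when filling requires manganese sulfate, and a positive manganese result leaves that possibility open.
3. Normalize the cluster's peaks against ordered sulfurs, since noise varies between datasets.
4. List every metal whose edge gives a jump. Specify manganese alone only if adequate data show no other jumps.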